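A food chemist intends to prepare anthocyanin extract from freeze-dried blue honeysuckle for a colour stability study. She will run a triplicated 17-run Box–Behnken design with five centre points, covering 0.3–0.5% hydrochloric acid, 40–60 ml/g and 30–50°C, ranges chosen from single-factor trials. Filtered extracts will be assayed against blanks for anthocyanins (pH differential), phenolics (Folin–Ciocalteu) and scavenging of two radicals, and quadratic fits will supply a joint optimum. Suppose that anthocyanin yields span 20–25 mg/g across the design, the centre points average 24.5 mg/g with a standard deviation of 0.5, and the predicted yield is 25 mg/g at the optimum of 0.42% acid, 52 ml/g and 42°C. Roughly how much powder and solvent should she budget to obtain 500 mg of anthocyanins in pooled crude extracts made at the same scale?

At 25 mg/g, she would need 20 g of powder and 1.04 litres of solvent. If she came up short despite good blanks and fit statistics, I would first suspect that the quadratic had misdrawn the surface between its three levels. But her optimum lies very near the centre point of 0.4% acid, 50 ml/g and 40°C, where she measured 24.5 ± 0.5 mg/g directly. The model claims only 2% more, and even the worst yield in the design would raise the requirement only to 25 g.

The other step those checks could miss is liquid retained during filtration, if yields were calculated from solvent added. At 52 ml/g, a cake holding roughly 2 to 4 ml/g would cost about 4 to 8%, which a modest margin covers. Working at the same scale should otherwise preserve recovery.

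She should expect to use about 20 to 21 g, and budget about 22 g of the same powder with 1.15 litres of solvent at 0.42% acid and 42°C. That should give roughly 540 mg before handling losses, as measured by her pH differential assay. Keep the pool cold and dark as it accumulates.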